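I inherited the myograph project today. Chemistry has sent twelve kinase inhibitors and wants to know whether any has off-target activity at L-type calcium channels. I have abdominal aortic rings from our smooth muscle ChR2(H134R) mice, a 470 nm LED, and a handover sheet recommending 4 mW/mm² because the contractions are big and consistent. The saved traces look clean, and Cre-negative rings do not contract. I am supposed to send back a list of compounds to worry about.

Would even complete channel block show up at that brightness? Probably barely. ChR2 seems to carry enough calcium under strong light to keep force near maximum, so I could wrongly clear all twelve. The Cre-negative rings tell me nothing about that, since they lack the pore.

The mechanism is only inferred, but I can measure the consequence here. I'll meter the light at the ring and run two curves, with and without 1 µM nifedipine, checking that the drug nearly wipes out a KCl response. I'll cover 0.01 to 7 mW/mm², mostly below 0.2, at seven minutes per point.

Then I'll fit tension against intensity I as T = Tmax/[1 + (EL50/I)^s], letting maximum, midpoint, and slope vary. I need to work below the point where 1 − T(nifedipine)/T(control) falls under 0.95. That may mean around 0.05 mW/mm² and losing two thirds of my force, which is fine. Above 0.1, I'd also have to rule out alkalinization.

The screen gets fresh rings and a nifedipine control, with less light if that control still contracts. I'll check photostability and send hits for patch clamp.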